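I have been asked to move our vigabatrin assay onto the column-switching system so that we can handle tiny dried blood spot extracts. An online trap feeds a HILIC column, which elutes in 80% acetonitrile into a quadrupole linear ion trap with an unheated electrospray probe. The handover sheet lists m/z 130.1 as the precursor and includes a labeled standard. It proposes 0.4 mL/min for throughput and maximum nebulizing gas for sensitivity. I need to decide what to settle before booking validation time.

The precursor is the first thing I need to settle. Whatever the trap does upstream, the source receives a small polar amine in mostly acetonitrile and sprays it without heat. Both proposed settings could push the signal into [M+ACN+H]⁺ at m/z 171.1. I could make more ions overall while losing 130.1 entirely, and with only that precursor monitored I would probably blame trap recovery.

The evidence for this is too narrow for me to assume it applies to vigabatrin on this source, so I will start with full scans through the complete trap and column. Flow injection could make the protonated share look better than it really is.

Next I will vary the nebulizing gas and run at 0.1, 0.2 and 0.4 mL/min. For each condition I will log both absolute intensities and their ratio, 130.1 over 171.1. Then I will try strong drying. I cannot count on declustering to bring back the protonated ion, and adding much more water would sacrifice retention.

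If 171.1 remains dominant, it becomes my first-choice precursor. That decision could lower the quantification limit severalfold. Should I be obliged to use 130.1, both gas and LC flow must come down, and the runs will take longer.

From the adduct's product spectrum I will pick two fragments of the vigabatrin skeleton, since merely shedding acetonitrile offers little selectivity. I will follow the labeled standard as its adduct as well, so that area ratios compensate for variable adduct formation. Then I will freeze the source settings.

Finally, I will compare calibration slopes, matrix factors and real blood spot concentrations wherever both precursors are measurable, retaining 130.1 if it proves better in matrix. A signal-to-noise estimate will not establish my limit. The curve must reach the concentration we need, with replicates there showing accuracy within ±20% and CV at most 20%.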